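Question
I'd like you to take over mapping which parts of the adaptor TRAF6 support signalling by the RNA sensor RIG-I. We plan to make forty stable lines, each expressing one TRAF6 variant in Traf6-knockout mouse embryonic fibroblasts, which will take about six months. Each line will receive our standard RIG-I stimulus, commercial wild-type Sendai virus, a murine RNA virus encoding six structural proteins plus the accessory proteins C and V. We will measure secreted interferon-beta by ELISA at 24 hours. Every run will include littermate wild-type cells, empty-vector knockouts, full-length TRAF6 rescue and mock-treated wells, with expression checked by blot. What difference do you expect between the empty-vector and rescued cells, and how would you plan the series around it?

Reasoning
The tempting prediction is plenty of interferon in rescued cells and very little with empty vector. But all forty lines depend on TRAF6 being limiting for this particular virus preparation, and we haven't measured that. How could the two controls come out alike?

One route is viral antagonism. I know as background that Sendai C and V proteins dampen interferon induction, with C also limiting the production of stimulatory RNA and blocking interferon feedback. A clean wild-type stock in mouse cells could therefore hold even the rescue near the floor, concealing a real TRAF6 contribution. Against that, this is your standard stimulus, so presumably it induces something, and commercial stocks are often rich in defective genomes that activate RIG-I powerfully. I can't exclude a weak response in these fibroblasts, but it isn't my leading worry.

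Suppose the stock is potent, then. MAVS is known to recruit TRAF2, TRAF3 and TRAF5 as well, and those remain in the knockout. Strong stimulation could drive enough signalling through them, while 24 hours of accumulation would blur any early delay. TRAF6 does feed NF-kappa-B, which helps activate the interferon-beta promoter, so a partial defect is plausible, but it isn't the only route there either.

Would the planned controls save us? They would expose poor expression or a difference unrelated to TRAF6, but they would reveal a missing assay window only after we had built the lines. With a small gap, a dead variant and a half-active one would look much the same.

So I expect little or modest difference, probably too little for mapping, although I'm only moderately confident. I would hold the forty lines and spend a few weeks on wild-type, empty-vector and full-length rescue pools. I'd compare a Sendai dilution series with titrated, transfected 5'-triphosphate hairpin RNA, which activates RIG-I without viral antagonists, sampling at about 8 and 24 hours. We build the series using whichever condition gives a reproducible rescue of roughly fivefold or more. If none does, we don't build it in this background.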